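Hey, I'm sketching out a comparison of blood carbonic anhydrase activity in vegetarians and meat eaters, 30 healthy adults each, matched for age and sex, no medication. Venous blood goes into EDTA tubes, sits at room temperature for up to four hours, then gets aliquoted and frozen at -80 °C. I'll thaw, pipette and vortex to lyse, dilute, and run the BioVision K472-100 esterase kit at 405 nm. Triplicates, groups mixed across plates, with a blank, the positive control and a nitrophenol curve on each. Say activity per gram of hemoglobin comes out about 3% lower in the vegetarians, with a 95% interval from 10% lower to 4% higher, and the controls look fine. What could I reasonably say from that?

I'll follow the enzyme from the vein. Nearly all of it sits inside red cells, and it is sturdy enough that four hours on the bench should cost little. Could EDTA take its zinc? It would have to remove a sizeable share, but EDTA stays outside intact cells, and even after lysis it extracts this deeply bound zinc extremely slowly near neutral pH. I'd dismiss that.

Next, the cells settle before aliquoting, and some might survive thawing. Either could change the enzyme in a sample, but hemoglobin travels with it, and freezing plus vortexing lyses nearly everything. With tubes mixed and hemoglobin measured in the same lysate, I see little room for a group bias.

Finally, the enzyme becomes a rate of nitrophenol formation. Hemoglobin absorbs at 405 nm, but a steady offset drops out of the slope as long as readings stay in range. Albumin and other esterases also cleave the substrate, so I'd use acetazolamide wells to isolate the carbonic anhydrase share. If a quarter of the signal were an unchanging background, your 3% would become about 4%, with a proportionately wider interval. Hiding a large difference would take a dominant background or a coincidental opposing change.

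So I'd say you found no clear difference in blood carbonic anhydrase esterase activity per gram of hemoglobin, with the data compatible with vegetarians being about 10% lower to 4% higher. That argues against a large deficit while leaving a modest one possible. I'd keep the claim to esterase activity, since CO2 hydration weights the isoenzymes differently.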